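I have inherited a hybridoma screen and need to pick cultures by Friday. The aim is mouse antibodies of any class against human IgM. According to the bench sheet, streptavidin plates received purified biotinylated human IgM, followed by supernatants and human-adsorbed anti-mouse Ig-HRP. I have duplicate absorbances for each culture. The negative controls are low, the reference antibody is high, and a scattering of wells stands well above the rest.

The antigen is captured, so I should ask whether the capturing layer could also catch mouse antibody. That happens with some polyclonal anti-human IgM sera, which bind mouse μ chains even after adsorption and make IgM secretors look specific. With such a coat I would add protein G detection on F(ab')2 plates.

Here the capturing layer is streptavidin. Nothing on the plate is an anti-μ antibody, so the concern does not apply. The broad conjugate suits the job, especially as we want every class.

I will therefore read the data normally. I will average the duplicates, compare them with each plate's negatives, and pick cultures whose two readings both clear our cutoff. Those get expanded and frozen. At the customary retest, I will include streptavidin wells without antigen to remove plate binders, and human IgG to remove antibodies that are not specific for IgM. Then I will isotype, subclone, and confirm on unlabeled antigen. A hit that types as IgM stays on my list.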